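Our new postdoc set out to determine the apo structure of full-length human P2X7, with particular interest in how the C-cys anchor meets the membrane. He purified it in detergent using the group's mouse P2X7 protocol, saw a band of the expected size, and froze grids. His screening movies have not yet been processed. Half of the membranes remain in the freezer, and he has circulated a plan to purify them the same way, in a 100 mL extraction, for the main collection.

The plan needs one important change: raise cholesteryl hemisuccinate (CHS) at extraction from the mouse protocol's 8 mM to about 17 mM. Human P2X7 is more sensitive to sterol supply than the rodent receptors. When CHS runs short, the extracellular and transmembrane domains look almost normal, but the cap, anchor and ballast are weak or absent. He could therefore finish a whole collection without seeing his target.

He should homogenize the remaining membranes in 50 mM Tris at pH 8.0, 150 mM NaCl and 15% glycerol, then bring them to final concentrations of 40 mM dodecyl maltoside (DDM) and 17 mM CHS. His 100 mL requires 2.04 g DDM and 1.034 g CHS Tris salt. That is about 2:1 by weight, so a 5:1 or 10:1 premix will not do. The stock must be sonicated until dissolved.

Conventional settings serve for the next stage, with 90 minutes of mixing and a one-hour spin at 186,000 × g, both at 4 °C. Affinity purification follows in Tris-buffered saline containing 5% glycerol, 1 mM DDM and 0.2 mM CHS. Size exclusion uses 20 mM HEPES at pH 7.0, 100 mM NaCl and 0.5 mM DDM. These column buffers suit both species.

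Before the main collection, he should run 3D classification on early data from each batch. He is looking for classes that agree in their extracellular and transmembrane domains but differ in having cytoplasmic density. The fraction of particles in the complete class is his measure of quality. If many lack that density although the gel shows intact protein, he should revisit CHS before concluding that the region is inherently flexible.

This check matters because support for 17 mM is qualitative, and neither the minimum nor the optimum is known. Bound CHS may appear in the outer leaflet of his apo map, but its absence alone would not mean failure.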